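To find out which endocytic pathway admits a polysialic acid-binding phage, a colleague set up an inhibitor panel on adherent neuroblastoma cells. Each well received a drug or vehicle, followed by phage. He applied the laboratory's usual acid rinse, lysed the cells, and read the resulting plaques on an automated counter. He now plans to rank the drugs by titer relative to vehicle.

The ranking could reflect binding as much as entry. An acid rinse can leave this phage attached, so a drug that blocks entry may look ineffective. Acid can also injure the cells, and proteases are a poor substitute because they inactivate only some of the phage.

I would rerun the panel with soluble receptor as the stripping agent. Wash twice in medium, then apply three fresh five-minute changes of medium containing 1 mg/mL polysialic acid at 37 °C in 5% CO₂. Keep each drug present, since uptake can continue during these steps. Remove the displaced phage with five PBS washes, then harvest and wash the cells.

Every condition needs a lysed sample and an otherwise identical unlysed one. Calculate lysed titer minus unlysed titer first, and only then divide by the corresponding vehicle value. Wherever the unlysed titer is more than a small fraction of the lysed, try further rounds.

The case against acid is only qualitative, so he should check surface clearance with fluorescent phage and inspect cell shape.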